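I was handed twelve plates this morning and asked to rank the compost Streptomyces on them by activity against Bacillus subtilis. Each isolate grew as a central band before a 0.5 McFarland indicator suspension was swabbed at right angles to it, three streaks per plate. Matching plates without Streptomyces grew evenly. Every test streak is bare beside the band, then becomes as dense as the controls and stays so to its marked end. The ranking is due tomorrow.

A gap measurement captures all the visible inhibition only when that gap is the sole affected part of the streak. I should settle that before picking up the ruler.

The measurement fails when an indicator grows near the producer but thins or vanishes farther along, which is called a paradoxical zone. Stopping at the first growth would then miss the distant stretch, and I could give an active isolate a zero. For such plates I would need the start and end of every affected stretch, with separate totals for complete and partial inhibition.

Do I have any of that here? Each streak has one bare stretch touching the band, followed by growth at control density all the way to the end mark. The controls are even, so I can trust the comparison. There is no distant inhibition to miss, and the ordinary gap is the right score.

This is what I will do.

1. I will photograph the plates and controls beside a ruler, keeping the full streaks in view.
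2. I will put the ruler's zero at the edge of the Streptomyces band, since measuring from its center would reward isolates for growing wider.
3. I will read the distance along each streak to the start of Bacillus growth, to the nearest millimeter.
4. I will add the three readings for each isolate, divide by three, and note their range.
5. I will sort the means from largest to smallest, treating differences comparable to the scatter among streaks as unresolved.

The three streaks share a plate, so their agreement says nothing about variation between cultures. Gap length also depends on diffusion and on how much compound was made. I will therefore label the table as inhibition distance on this medium and send it with the photographs.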